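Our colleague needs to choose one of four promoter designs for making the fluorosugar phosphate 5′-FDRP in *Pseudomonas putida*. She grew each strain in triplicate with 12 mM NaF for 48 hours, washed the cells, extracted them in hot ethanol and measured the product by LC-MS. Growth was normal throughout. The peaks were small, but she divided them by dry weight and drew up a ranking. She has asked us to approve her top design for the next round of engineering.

The choice should wait until she has measured the medium. After a day or two in fluoride, this host is likely to have most of its 5′-FDRP outside the cells. Her ranking rests on the small remainder, so it could favor the strain that retains product best over the one that makes most.

Pellets seem sufficient because the molecule is charged and the cultures grew well. However, charge only restricts passage through an intact bilayer, and optical density can hide a fluoride-damaged subpopulation.

She should rebuild the ranking as follows.

1. Repeat the cultures with a nonproducing control. Sample before adding fluoride and at about 2, 24 and 48 hours, keeping the supernatant, wash and pellet.

2. Quantify the supernatant first, since it will probably decide the order. Prepare submicromolar standards in the control's spent medium.

3. Measure the washes and pellets, and determine recovery in every fraction. Spike spare pellets before extraction, because losses during heating and drying would exaggerate the share outside.

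4. Calculate each amount as concentration times volume divided by recovery, scaled to the same culture volume. Call the medium, wash and pellet amounts M, W and P.

5. Rank the designs by (M + W + P) divided by dry weight. Report M/(M + W + P) separately as the extracellular share. Where P is below the quantification limit, use that limit and mark the share as a lower bound.

6. At about 24 hours, stain producers and the control with propidium iodide after growth with NaF, equimolar NaCl or no added salt. Normalize to cell density. Extra staining confined to NaF points to fluoride damage, although it leaves open whether product leaks or is exported.

We can approve the design with the highest total, provided its lead is clear against the variation between replicates.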